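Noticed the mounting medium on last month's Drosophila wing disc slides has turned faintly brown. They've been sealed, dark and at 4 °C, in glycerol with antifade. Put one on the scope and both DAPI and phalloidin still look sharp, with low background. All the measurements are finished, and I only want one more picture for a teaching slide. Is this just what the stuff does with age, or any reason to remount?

Yes, that's ordinary aging, and there's no reason to remount. Some antifades, particularly p-phenylenediamine, turn brown as they oxidize, even when kept cold and dark. It only matters if the background rises or the signal fades, and you've already seen that neither has happened. Remounting would just risk tearing or folding the discs.

Let the slide reach room temperature so it doesn't fog, wipe the coverslip and take your picture. I'd do it in the next week or so, as phalloidin staining tends to weaken with storage, and capture that channel before DAPI to spare it the UV exposure.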